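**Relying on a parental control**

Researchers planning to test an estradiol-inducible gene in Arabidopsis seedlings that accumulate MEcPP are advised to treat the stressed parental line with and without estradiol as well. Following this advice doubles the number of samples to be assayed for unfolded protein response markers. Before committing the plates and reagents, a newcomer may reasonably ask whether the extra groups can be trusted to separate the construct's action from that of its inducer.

They can, provided estradiol itself acts equally in both lines on the log2 scale. Estradiol pretreatment suppresses BiP3 and spliced bZIP60 induction in this system while leaving HDS silencing and MEcPP accumulation intact. A comparison within the inducible line mixes that suppression with the construct's action. The parent has neither the transgene nor its XVE activator, so it measures the suppression alone and allows it to be subtracted.

Grow both lines together, pretreat replicates of each with estradiol or matched DMSO, and then induce HDS silencing in all of them with dexamethasone. Express each result as Ct(reference) − Ct(marker). Within each line, subtract the DMSO mean from the estradiol mean. Then subtract the parent's change from the inducible line's change. Test the remainder as the genotype × estradiol interaction in a two-way ANOVA, and give its confidence interval.

The remainder covers the whole construct, including XVE activation, which an empty-vector line controls for. Budget for the parental groups from the outset, and claim a construct effect only when the two lines respond differently.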